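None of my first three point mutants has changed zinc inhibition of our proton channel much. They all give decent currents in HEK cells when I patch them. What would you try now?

I'd combine the mutations next, since the remaining ligands or a second site can mask a single loss. In human Hv1, removing both external histidines, H140 and H193, has a much larger effect than removing either alone.

1. Check that you could see a shift. A saturating zinc dose can hide one, so try 0.1 to 100 µM alongside wild type. For a voltage-gated channel, measure activation slowing and the shift in voltage dependence as well as amplitude.
2. Make the triple mutant, plus doubles of any residues that sit together in a structural model. If yours is an Hv1 relative, prioritise alanines at the equivalents of that histidine pair.
3. If those stay sensitive, you probably have the wrong residues. A modest shift with lysine or cysteine wouldn't confirm them, since either can alter inhibition from outside the native site. Sites vary in how well they tolerate losing a ligand, so check your model against any experimental structures, ideally with zinc bound. Mutate other externally accessible histidines in clusters, then nearby glutamates, aspartates and cysteines.
4. If that fails, swap extracellular loops with a less sensitive homologue and narrow down from there.

While cloning, compare wild-type inhibition at external pH 7.5 and 6, keeping the pH gradient matched. Much weaker inhibition in acid would fit histidine ligands.

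Keep EGTA, phosphate and citrate out of the bath because they bind zinc. Patch some untransfected cells too, as HEK cells can have small native proton currents.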